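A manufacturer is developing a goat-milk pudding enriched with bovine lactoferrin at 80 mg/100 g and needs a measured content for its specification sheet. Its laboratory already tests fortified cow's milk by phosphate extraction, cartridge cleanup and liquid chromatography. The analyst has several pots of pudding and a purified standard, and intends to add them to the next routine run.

Establish spike recovery in the pudding before reporting its content. Food components may retain lactoferrin, and calcium inhibits its capture on heparin. External standards correct neither loss. Plain phosphate often suffices, but results between laboratories are mixed, notably for partially hydrolysed formula, and the cause is untested.

1. Weigh unspiked portions and portions spiked at levels covering the expected content.
2. Homogenise in warm 0.2 M phosphate at pH 8, check the pH and centrifuge. Extract the residue again and pool the aqueous extracts.
3. Load a measured volume onto heparin, wash, and elute with buffer containing 1 M NaCl.
4. Separate on wide-pore C4 with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Quantify at 280 nm against 10–250 µg/mL standards, with r² of at least 0.995.
5. Calculate mg/100 g as C × V × D / (10 × m), where C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume divided by volume loaded, and m is sample mass in grams.
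6. Calculate percentage recovery as 100 × (spiked result − unspiked result) / amount added.

Where recovery falls below about 90%, repeat with fresh phosphate containing 2 M urea to loosen matrix interactions, 80 mM NaCl to suppress nonspecific binding, 4 mM EDTA to sequester metals and 0.16% Tween 20, which probably limits hydrophobic association. Adjust to pH 6.0 last, because this mixture recovers progressively less at pH 7 and 8. Heparin binding survives the urea. The additives work best in combination, so testing them singly can mislead. Below 100 mg/100 g, two or three extractions remain worth considering.

Support for this buffer comes from a single laboratory, so confirm that standards bind and remeasure recovery in the pudding. If losses persist, compare spikes added before and after extraction to separate extraction losses from column losses. Report the result as heparin-binding lactoferrin, since protein denatured by cooking may be missed.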